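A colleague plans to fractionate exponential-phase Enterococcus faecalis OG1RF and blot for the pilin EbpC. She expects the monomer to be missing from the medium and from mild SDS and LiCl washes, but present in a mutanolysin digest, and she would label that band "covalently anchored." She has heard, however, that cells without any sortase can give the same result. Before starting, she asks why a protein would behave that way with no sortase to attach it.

The effect is real: mostly monomeric EbpC fractionates this way in exponentially growing OG1RF ΔbpsΔsrtA. Its cause is less certain. Most likely, mild washes disrupt only some non-covalent contacts, whereas digesting the wall also frees protein that is tightly bound or trapped. It is also possible that protein at the membrane or inside the cell escapes during digestion. Both explanations call for the same change to her plan.

She should grow ΔbpsΔsrtA beside the wild type, since deleting srtA alone leaves the pilus sortase. The medium, washes, buffer control and digest from both strains should be blotted together at equal cell equivalents. A known extractable protein will show that the washes work, and a cytoplasmic marker will reveal any lysis, which must be corrected first.

Movement of EbpC into the mutant's medium or washes supports sortase-dependent anchoring, even with plenty left in the digest. My recommendation is to add the double mutant and, unless the monomer shifts, label it "tightly cell-associated and released by wall digestion."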